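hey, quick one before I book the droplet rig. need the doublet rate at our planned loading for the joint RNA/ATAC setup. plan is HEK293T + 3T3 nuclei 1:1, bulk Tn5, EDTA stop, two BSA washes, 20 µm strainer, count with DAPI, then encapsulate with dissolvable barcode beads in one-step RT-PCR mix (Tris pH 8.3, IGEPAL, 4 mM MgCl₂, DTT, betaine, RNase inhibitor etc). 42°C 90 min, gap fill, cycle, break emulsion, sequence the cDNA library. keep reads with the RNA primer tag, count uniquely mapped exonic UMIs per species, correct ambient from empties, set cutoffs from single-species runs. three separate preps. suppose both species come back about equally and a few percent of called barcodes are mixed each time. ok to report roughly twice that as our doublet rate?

The factor of two comes from random pairing. With equal species proportions, half of all doublets are human plus mouse and the rest look like singlets, so 3% mixed barcodes would imply roughly 6% doublets. Your balanced recovery supports that arithmetic, and triplets contribute little at this level.

The way to get a reproducible underestimate would be same-species nuclei sticking together before you pool them, since those pairs never appear mixed. A 20 µm strainer won't stop every pair. However, your nuclei go through tagmentation and both washes together, so clumps formed there should cross species and be counted. You also look at them with DAPI after straining, when substantial clumping should be apparent. I see little reason to expect a large hidden excess.

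The joint chemistry could mislead if tagmented genomic DNA were counted as RNA, because gap filling makes it amplifiable in the same droplet. Requiring the RNA primer tag and exonic mapping should remove most of that, and any remainder generally comes from the same nucleus, so it would not change the species call. Exonic counting sacrifices much of the nuclear signal, but it does so for both species, and your single-species runs set cutoffs on the same basis.

Leaked RNA could inflate the mixed fraction, but correction from empties addresses that, while unique mapping limits confusion between genomes. Detergent and heating could merge droplets, though mergers before or during barcoding would generally show up as mixed barcodes and count as real collisions in this workflow. Two beads with one nucleus would duplicate a cell, which is a separate error from the one you're measuring.

I'd book the rig and go ahead as planned. Report roughly twice the mixed fraction as the estimated doublet rate among RNA-called barcodes at that loading. I'm fairly confident that the remaining risk of bias is small relative to the precision you need.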